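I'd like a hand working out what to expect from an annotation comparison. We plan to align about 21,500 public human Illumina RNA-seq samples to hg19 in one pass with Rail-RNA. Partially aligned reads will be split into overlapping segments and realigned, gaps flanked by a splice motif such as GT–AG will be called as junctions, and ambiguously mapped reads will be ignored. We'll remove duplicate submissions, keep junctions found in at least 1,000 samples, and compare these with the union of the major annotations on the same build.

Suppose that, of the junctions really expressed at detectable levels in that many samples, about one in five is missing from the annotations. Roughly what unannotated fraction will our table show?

Let's put a round number on the board, say 300,000 real junctions passing the cutoff, of which 60,000 are unannotated. What could move that ratio?

We might worry that the aligner repeats its mistakes. The same repeat or paralogue can produce the same false gap in many samples, so recurrence alone doesn't prove a junction is real. But to push 20% up to 25%, we would need 20,000 false junctions, each with a splice motif, each surviving the removal of ambiguous reads, and each appearing in 1,000 samples. Some will get through, but that many is unlikely. A rough allowance of 3,000 takes us only to about 21%.

Could we lose real unannotated junctions instead? They tend to be weakly expressed, but our one in five already refers to detectable ones. Alignment isn't being guided by the annotation, so known junctions get no special advantage. Ignoring ambiguous reads costs us some in both groups, and even losing an extra tenth of the unannotated group only takes us to about 18%.

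So we should expect the table to show roughly 20% unannotated, give or take a few percentage points, with most of those being real splicing events.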